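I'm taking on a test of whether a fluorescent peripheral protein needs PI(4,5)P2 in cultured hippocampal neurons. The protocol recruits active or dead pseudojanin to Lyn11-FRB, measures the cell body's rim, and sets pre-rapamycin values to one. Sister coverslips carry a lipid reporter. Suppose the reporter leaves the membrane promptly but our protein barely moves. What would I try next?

Most people would blame a sluggish enzyme, but the departing reporter would answer that.

What bothers me is that the comparison group is itself heavily manipulated. If that manipulation mimics the treatment, the gap between groups narrows. Something similar happens when bacterial capture of virus-like particles is judged against envelope-free particles: these stick too, probably by sugars, and subtracting them discounts real capture.

All my neurons would express Lyn11-FRB, which can reduce membrane localization unaided. This is unexplained and rests on a single protein in COS-7 cells, so I can only suspect it here. Still, I might be watching a stubborn remnant, relabelled as one, and declaring the whole population lipid-independent.

I would therefore compare the raw membrane share of fluorescence with and without anchor, keeping expression, DNA and timing alike. Then I'd leave the anchor out and express constitutively active 5-phosphatase IV for around 14 hours, alongside inactive enzyme and protein alone. A PI(4,5)P2 reporter should leave while a phosphatidylserine reporter stays. Loss of our protein only with active enzyme would support dependence, though possibly indirect.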